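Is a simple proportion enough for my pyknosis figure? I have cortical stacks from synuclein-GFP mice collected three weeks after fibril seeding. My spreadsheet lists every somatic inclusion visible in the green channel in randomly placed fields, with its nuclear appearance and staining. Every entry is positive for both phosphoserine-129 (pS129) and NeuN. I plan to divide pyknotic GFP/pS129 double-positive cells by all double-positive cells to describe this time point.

In these mice, a small share of inclusions can lack pS129, and those often sit beside pyknotic nuclei. A double-positive rule underestimates death when it removes such cells from the count. Your list, however, contains every somatic inclusion seen by GFP, and all of them carry pS129. The rule removes nothing, so your proportion is right for these data.

Pooling can also mislead when long-surviving astrocytes make up much of the denominator, as they can at later times. Your hosts are all NeuN-positive, so you have no mixture to separate.

Go ahead as planned. Count each cell once, even if it contains several inclusions, and divide the pyknotic double-positive cells by all double-positive cells within each mouse. Show the animals as individual points with a group estimate and confidence interval, because cells from one brain are not independent replicates. Give the raw counts too, so readers can judge the precision. Describe the result as the fraction of inclusion-bearing neurons that were pyknotic at three weeks.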